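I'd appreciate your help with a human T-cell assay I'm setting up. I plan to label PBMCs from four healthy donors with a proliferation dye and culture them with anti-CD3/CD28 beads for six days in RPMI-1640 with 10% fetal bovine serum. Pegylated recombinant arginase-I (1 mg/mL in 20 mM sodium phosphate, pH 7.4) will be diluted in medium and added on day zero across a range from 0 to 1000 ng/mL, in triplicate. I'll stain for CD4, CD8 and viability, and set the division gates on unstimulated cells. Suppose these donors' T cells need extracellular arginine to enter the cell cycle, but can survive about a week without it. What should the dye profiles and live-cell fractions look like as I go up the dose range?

Arginase converts the medium's arginine to ornithine and urea, and higher doses exhaust it sooner. T cells take roughly two days to begin dividing, so early depletion prevents division, while slower depletion allows a few rounds.

The phosphate carrier also rises with dose, but your top concentration is a 1,000-fold dilution of the stock. That adds 20 µM phosphate to medium already containing roughly 5 mM, far too little to affect proliferation or survival. Six days also falls within the time these cells can survive without arginine.

At zero and low doses, expect several dye-dilution peaks in both CD4 and CD8 cells. As the dose rises, the later generations will disappear and the undivided peak will grow, possibly over a narrow dose range that varies between donors. At fully depleting doses, you should see essentially one bright peak within the undivided gate. Live-cell fractions should remain broadly high throughout, near those of unstimulated cultures at the top doses, while absolute T-cell numbers fall relative to the stimulated control because the cells have not expanded.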